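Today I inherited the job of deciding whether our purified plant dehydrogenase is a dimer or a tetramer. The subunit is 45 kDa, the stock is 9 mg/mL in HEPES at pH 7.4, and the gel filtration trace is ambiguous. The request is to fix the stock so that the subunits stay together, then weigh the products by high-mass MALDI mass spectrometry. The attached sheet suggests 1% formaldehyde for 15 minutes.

A quick run could have me reporting a tetramer that the fixative built. The suggested dose belongs to cell work, and it can join free proteins into aggregates in 10 minutes. The spectrometer would weigh those products as faithfully as native ones.

I will switch to BS³, freshly dissolved in our HEPES buffer, since 1-10 mM tends to preserve overall shape for as long as an hour. At 1 mM, my excess per subunit is 1 mM × 45 kDa ÷ 9 mg/mL, or fivefold. That is modest, so I will also try 2 mM. I will withdraw aliquots at 10, 30 and 60 minutes into Tris, pH 8, at a final 50 mM, and run a denaturing gel with an untreated lane. I want the gentlest treatment that links enough subunits.

These doses rest on only a handful of proteins, so I will also request X-ray scattering on treated and untreated portions. Extra intensity below about 0.5 nm⁻¹ after buffer subtraction disqualifies a condition. The untreated curve matters because some larger oligomers may have been there all along. Only then will I assign a stoichiometry.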